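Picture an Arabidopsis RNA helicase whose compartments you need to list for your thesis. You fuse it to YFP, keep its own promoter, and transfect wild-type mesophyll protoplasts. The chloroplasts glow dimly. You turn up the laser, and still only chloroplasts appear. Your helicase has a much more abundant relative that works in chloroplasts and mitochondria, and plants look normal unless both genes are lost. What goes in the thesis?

Before you write "chloroplasts only," change the genetic background. While a plentiful, redundant paralog is present, a scarce protein can stay invisible in one of its compartments, even under stronger illumination.

So get a verified, healthy knockout of that relative, and transfect it alongside wild type with your original construct. That pair is the heart of the experiment, because the promoter stays the same. Add a UBIQUITIN10-driven fusion in wild type to ask whether abundance limits detection.

Stain the mitochondria. The tagged relative is your positive control, and dye-only cells of each genotype define background. After about 24 hours, take single optical sections at matched settings, exposing for mitochondria, and score the fraction of positive cells per preparation.

If both tests label mitochondria, you have support for targeting. Overexpression alone might be misdirecting the protein. Check whether the knockout induces your transcript, and report each location with its conditions, since the wild-type amount remains unknown. This approach rests on limited evidence and has no established mechanism, so look for confirmation in wild-type organelle proteomics.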